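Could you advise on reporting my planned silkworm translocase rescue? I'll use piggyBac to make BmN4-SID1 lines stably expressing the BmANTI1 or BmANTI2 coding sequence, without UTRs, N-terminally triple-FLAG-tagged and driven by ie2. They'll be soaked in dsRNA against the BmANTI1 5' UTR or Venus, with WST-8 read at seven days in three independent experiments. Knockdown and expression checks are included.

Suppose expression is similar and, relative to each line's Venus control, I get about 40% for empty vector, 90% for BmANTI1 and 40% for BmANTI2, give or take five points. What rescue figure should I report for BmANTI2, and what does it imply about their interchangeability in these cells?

Report about 0% rescue, meaning that BmANTI2 doesn't substitute for BmANTI1 in these cells at comparable expression. Taking empty vector as the baseline and BmANTI1 as full rescue gives (40 − 40)/(90 − 40). Your scatter allows roughly 15 points either way, so say "no detectable rescue" and show the three experiments.

Could the tagged protein simply be missing the mitochondria? That seems unlikely. These carriers use internal targeting signals, with no cleaved N-terminal presequence for FLAG to mask, and the closely related BmANTI1 works with the same tag and promoter. With expression matched, the reasonable reading is that they aren't interchangeable for sustaining growth as measured by WST-8.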